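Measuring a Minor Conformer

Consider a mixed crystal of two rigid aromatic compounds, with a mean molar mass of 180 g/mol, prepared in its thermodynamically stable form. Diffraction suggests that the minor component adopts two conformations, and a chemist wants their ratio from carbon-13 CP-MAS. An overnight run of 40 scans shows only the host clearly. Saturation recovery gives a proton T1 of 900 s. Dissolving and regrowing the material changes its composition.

Each CP-MAS scan draws on proton magnetization, which rebuilds slowly in a rigid lattice. Few scans fit into a night, and merely doubling signal-to-noise takes four nights.

Shortening T1 achieves far more. Although a dry additive might seem unable to influence crystal interiors, hard milling with paramagnetic CuCl2 can lower T1 to about a second, probably through spin diffusion, while leaving the polymorph intact.

Reserve some powder and record its diffraction pattern. Add 1.6 mol% anhydrous CuCl2, here 1.2 mg per 100 mg, and ball-mill without liquid for 30 minutes at 30 Hz. Should diffraction then reveal shifted peaks, new phases or a halo, start afresh with milder milling. Remeasure T1 over 0.01–30 s, adding a few much longer delays to catch undoped material, and recycle at 1.3 × T1. Sensitivity varies as 1/√T1, so it may improve about thirtyfold.

Confirm the fitted ratio independently, since milling might alter it. Experience with this recipe is narrow, and solvates, metastable forms and copper-reactive or readily amorphized compounds may not survive it.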